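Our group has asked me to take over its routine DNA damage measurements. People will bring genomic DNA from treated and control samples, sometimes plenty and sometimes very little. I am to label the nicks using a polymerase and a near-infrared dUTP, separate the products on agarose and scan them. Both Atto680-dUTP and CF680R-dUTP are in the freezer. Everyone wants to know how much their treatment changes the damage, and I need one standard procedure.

Most people would load the stopped mixture and trust the gel to remove unused dye. I cannot rely on that, because these stocks may include fluorescent impurities that end up in the genomic band. They would boost every reading and mute fold changes, however good my calibration.

My central rule will be to send all reactions through P30 gel-filtration spin columns before loading. Older incorporation values obtained without cleanup count only as upper bounds.

I will use Atto680 for 100–500 ng and CF680R, with roughly tenfold or more signal, for smaller inputs. The impurity evidence is limited to these two dyes on agarose, so every new stock gets full-dye blanks omitting DNA or polymerase, run with and without purification. Residual signal means purifying again. I can drop the column only when untreated blanks are trivial beside my faintest sample.

For each band, I will subtract the no-polymerase reading and divide by the in-gel slope times its post-column DNA mass. After checking linearity with damaged and control DNA mixed at fixed mass, I will report relative values, since labels can outnumber nicks.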